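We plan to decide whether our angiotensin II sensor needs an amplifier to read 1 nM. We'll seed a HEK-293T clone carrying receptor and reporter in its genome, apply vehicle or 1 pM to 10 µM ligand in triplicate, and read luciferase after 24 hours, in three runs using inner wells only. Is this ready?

Edge evaporation is the familiar worry, but you are avoiding the outer wells.

You are letting one population's curve decide a redesign, which is risky when its cells hold widely differing numbers of gene copies. That is probably why transient co-transfection can make this sensor seem over a hundred times less sensitive, and why tuning DNA doses can't be relied on to help. It requires a variable plasmid load, however, and your cells inherit both genes from one ancestor. Their curve is already the relevant one.

Go ahead as written. Confirm both plateaus, compare log EC50 between runs, and skip the amplifier if responses around 1 nM are graded and exceed the vehicle mean plus three standard deviations.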